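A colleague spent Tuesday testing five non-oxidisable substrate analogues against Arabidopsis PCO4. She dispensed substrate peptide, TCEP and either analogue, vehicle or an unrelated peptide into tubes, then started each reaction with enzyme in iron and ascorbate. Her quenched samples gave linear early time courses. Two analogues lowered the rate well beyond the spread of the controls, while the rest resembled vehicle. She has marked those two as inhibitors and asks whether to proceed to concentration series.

Proceed with the concentration series, because her reading of the screen is sound.

Substrate analogues can mislead when PCO4 spends time with them before it sees substrate. That exposure can raise the later rate several-fold and hide inhibition, possibly by leaving the enzyme in a more active shape. Here, however, both peptides were already in the tube when the enzyme went in. There was no such exposure, and she has no reason to redesign or repeat the screen.

She should report each analogue's initial rate divided by the vehicle rate, alongside the control scatter. For the two hits, she should prepare a dilution series, hold substrate and vehicle concentrations constant, and keep starting the reactions with enzyme. Fitting relative rate against analogue concentration will give an IC50 under those conditions, provided that the series spans half inhibition. The unrelated peptide's lack of effect already argues against a general response to added peptide.

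The other three should be recorded as showing no inhibition at the concentration tested, which leaves open whether they bind.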